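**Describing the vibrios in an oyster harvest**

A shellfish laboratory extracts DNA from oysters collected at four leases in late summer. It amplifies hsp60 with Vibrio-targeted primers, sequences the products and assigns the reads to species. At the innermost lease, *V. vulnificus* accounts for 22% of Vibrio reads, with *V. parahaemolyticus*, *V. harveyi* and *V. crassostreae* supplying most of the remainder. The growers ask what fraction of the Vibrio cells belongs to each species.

The figure of 22% is probably an overestimate, and the cell share may be nearer a tenth. This assay tends to favor *V. vulnificus*, as it does *V. cholerae*. Each carries hsp60 on both chromosomes, although primer affinity may also play a part. Halving their reads is not a calibration, because other species are distorted too, some falling severalfold.

Cell shares are estimated as follows.

1. Mix counted cells of the main species in equal and in unequal proportions, and process them like the samples, beginning with extraction.
2. Discard off-target reads and sum both gene copies within each species.
3. From the equal mixture, calculate each efficiency as e = read share / cell share.
4. Convert the oyster read shares r using p_i = (r_i/e_i) / Σ(r_j/e_j).
5. Apply the same formula to the unequal mixtures, and use the remaining errors to judge uncertainty.

The expected size of the bias rests on limited evidence, and other primers or strains could change or reverse it. Until local calibration is complete, report "22% of reads, probably overstating the share of cells".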